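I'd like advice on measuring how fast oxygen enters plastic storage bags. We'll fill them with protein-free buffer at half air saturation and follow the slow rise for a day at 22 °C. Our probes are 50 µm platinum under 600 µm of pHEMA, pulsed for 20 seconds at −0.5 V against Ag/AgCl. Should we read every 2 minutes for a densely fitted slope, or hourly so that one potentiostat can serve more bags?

Most people would ask about fouling first, but your buffer has no protein to deposit.

What separates your options is how often each probe gets used. Extra points improve a fit only if obtaining them leaves the instrument as it was. When each one nudges the response the same way, the result is a precise slope that partly records your own sampling.

These probes happen to be nudged upward, perhaps through reaction intermediates altering the pHEMA, though the mechanism is unsettled. That is also the direction of oxygen entry, so the dense schedule would make your bags look more permeable than they are.

Take the hourly option. A day of pulsing every 2 minutes can inflate the current magnitude by some 65%, whereas hourly pulsing adds only about 3%. Giving oxygen time to diffuse back is no protection, so it is the total number of pulses that you should restrict. You sacrifice little detail, because the gel needs around 37 minutes to complete 90% of its response. Keep three additional probes in air-saturated buffer at 22 °C on the same hourly schedule, to see how much slope those 24 pulses contribute. Read the bag probes in air-saturated buffer before and after, too. If their gain is appreciable beside the rise in the bags, space the readings further apart.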